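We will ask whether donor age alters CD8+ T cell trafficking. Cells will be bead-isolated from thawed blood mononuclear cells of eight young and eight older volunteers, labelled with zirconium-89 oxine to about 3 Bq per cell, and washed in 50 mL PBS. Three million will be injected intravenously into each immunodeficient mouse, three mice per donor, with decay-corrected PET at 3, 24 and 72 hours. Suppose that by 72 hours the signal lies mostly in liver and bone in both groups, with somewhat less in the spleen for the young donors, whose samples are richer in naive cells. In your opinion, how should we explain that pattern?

My first thought is that naive and memory cells home differently, so donor age could affect the splenic signal. But PET follows zirconium whether or not it is inside a living cell, so I need to check that the cells survive labelling.

Three becquerels per cell is 3 MBq per million, whereas lymphocyte tracking usually uses roughly tens of kilobecquerels per million. With a 78-hour half-life, each cell would experience nearly 600,000 decays in 72 hours. If each deposits very roughly a kiloelectronvolt locally, the cell receives hundreds of grays. A few grays can kill resting lymphocytes, so even a tenfold overestimate would not rescue them. They could still look viable at injection, because apoptosis takes hours.

That fits the distribution. Dying cells and debris are cleared by the liver and spleen, while released zirconium binds bone mineral. Live T cells can enter marrow, but I cannot read bone signal as homing at this dose. Washing removes free tracer beforehand and does nothing about later release.

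Could labelling instead be shifting the subset mix? Differentiation seems unimportant in cells this badly damaged. Selective killing is more plausible, since naive CD8 cells tend to be more radiosensitive than memory cells. Here I expect most cells of every subset to die, though naive-rich samples might die sooner and deliver less label to the spleen.

I would therefore explain the pattern mainly as radiation-induced cell death, followed by hepatic clearance and skeletal uptake of free zirconium. The lower splenic signal from young donors may reflect faster death and does not establish an age effect on trafficking. I would reduce labelling roughly a hundredfold, to about 0.01 to 0.03 Bq per cell, checking survival, chemotaxis and label retention over 72 hours and confirming that the scanner can detect it. I would then verify organ counts by flow cytometry against mice given unlabelled cells.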